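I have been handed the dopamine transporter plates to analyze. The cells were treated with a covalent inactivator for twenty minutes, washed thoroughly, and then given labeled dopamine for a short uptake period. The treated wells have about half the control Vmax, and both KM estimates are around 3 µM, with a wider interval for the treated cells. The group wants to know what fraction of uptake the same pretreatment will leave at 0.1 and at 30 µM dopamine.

My first thought is half at both. Is there any way for dopamine to change the amount of inhibition?

There would be if a reversible compound were equilibrating with the transporter during uptake. Plenty of substrate can push transporters inward, allowing a compound that prefers that conformation to bind more of them. A loose KM estimate could easily conceal that behavior.

But this reagent is covalent, and the excess was washed away before any dopamine arrived. The inactivated fraction was already fixed. However the survivors redistribute, there is no free compound left to catch them. I can treat this as a simple loss of working transporters, and the wider KM interval is what I would expect from a smaller signal.

I will subtract nonspecific uptake, fit both curves with one KM and separate Vmax values, and look over the residuals as usual. Then I will calculate f = Vmax(treated)/Vmax(control) with its confidence interval. That fraction, about one half, is my prediction for both 0.1 and 30 µM dopamine.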